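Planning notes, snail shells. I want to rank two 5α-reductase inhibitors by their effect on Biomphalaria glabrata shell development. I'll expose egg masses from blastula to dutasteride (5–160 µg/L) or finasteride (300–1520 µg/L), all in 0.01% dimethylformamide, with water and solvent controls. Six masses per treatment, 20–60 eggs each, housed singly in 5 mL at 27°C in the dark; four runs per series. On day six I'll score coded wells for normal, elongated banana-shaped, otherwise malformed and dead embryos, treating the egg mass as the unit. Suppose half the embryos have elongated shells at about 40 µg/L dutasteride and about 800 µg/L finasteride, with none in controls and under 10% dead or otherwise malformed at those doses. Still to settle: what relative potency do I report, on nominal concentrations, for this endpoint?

Report dutasteride as about 20 times as potent as finasteride by nominal mass concentration (800/40), or about 28 times on a molar basis (roughly 76 nM against 2.1 µM), for shell elongation at day six.

Could elongation just reflect chemical stress? If so, I'd expect it to come with substantial death and assorted malformations, yet these stay under 10% where half the embryos are elongated. Solvent is constant and the controls show no elongation. Both inhibitors give the same distinctive shape, and the ranking holds whichever molecular target produces it.

I'll fit concentration-response curves with egg mass as the unit and run as a block, then give both EC50s and their ratio with confidence intervals.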